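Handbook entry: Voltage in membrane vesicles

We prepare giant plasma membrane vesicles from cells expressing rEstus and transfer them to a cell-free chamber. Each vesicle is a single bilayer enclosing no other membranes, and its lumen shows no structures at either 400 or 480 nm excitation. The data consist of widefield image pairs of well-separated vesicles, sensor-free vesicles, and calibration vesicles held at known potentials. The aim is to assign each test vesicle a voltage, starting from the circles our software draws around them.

Use the full circles. Outlining an entire object causes trouble when it contains sensor in internal compartments, which can be dim at 480 nm, bright at 400 nm, and indifferent to surface voltage. Intact cells then read too depolarized. These vesicles have only one membrane, so tracing a separate rim would remove no such signal.

1. Discard about the first second of illumination, because photoswitching needs time to settle.
2. Apply each circle unchanged to both images, so that the two intensities describe the same membrane.
3. Subtract each channel's background, using the sensor-free vesicles as blanks. Take particular care at 400 nm, where the signal is weak.
4. Divide corrected F480 by corrected F400 to obtain R. This cancels differences in the amount of sensor.
5. Fit a Boltzmann curve to R against voltage for the calibration vesicles. Keep the outlines, optics, and buffer pH consistent so that the curve applies to the test samples.
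6. Read each voltage from that curve. Flag ratios near either plateau, where small intensity errors become large voltage errors.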